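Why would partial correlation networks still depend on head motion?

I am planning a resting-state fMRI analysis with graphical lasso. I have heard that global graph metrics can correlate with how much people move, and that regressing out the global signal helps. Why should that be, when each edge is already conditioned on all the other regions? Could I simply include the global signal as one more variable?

The reason isn't settled. Regression may remove a widespread artifact that graphical lasso misses, or it may erase real neural differences between restless and still people.

The effect itself is established for young adults with 90 regions and 24 motion regressors. Motion correlations stand out at around 5–25% density, your extra variable leaves them unchanged, and prior regression weakens them.

So skip the extra variable, regress the brain-wide mean from each region, and then fit. Since cleaner-looking needn't mean more accurate, publish the unregressed results too, with both versions' correlations against mean framewise displacement.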